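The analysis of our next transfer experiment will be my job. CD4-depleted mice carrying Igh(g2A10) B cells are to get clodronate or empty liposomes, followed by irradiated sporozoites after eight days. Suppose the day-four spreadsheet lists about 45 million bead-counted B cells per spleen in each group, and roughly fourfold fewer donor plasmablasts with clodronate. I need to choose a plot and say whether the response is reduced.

When would cells per spleen mislead me? This regimen can leave CD4-depleted mice with far fewer splenic B cells overall, and then a low donor count doesn't by itself mean poor priming. In that case I'd express each subset per hundred B cells in the same spleen to see what had dropped further than the pool. The shrinkage isn't consistent from lab to lab, so our own totals have to decide.

Here they would be about 45 million on both sides. There is no overall loss to adjust for, and dividing both groups by essentially the same number would hand me the same fourfold difference. Nor do I need extra unimmunized recipients to justify an adjustment I won't be making.

So I can say that clodronate treatment reduces the donor plasmablast response. That wording holds whether it acts through macrophage loss or something else. I'll plot absolute donor plasmablasts per spleen, one point per mouse, and put the B cell totals alongside.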